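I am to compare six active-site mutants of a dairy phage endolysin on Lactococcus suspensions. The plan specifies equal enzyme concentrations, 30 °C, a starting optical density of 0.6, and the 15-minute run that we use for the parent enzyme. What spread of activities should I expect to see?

My stopping time belongs to the healthiest sample. Until a slow process gets going, it looks just like one that never will. Leaves engineered to make the bioplastic PHB can seem unproductive when harvested on a fluorescent reporter's schedule, probably because polymer builds up much more slowly.

The parent enzyme is my reporter, so I might see several flat lines and wrongly call those residues indispensable. Some impaired pneumococcal endolysins lag for an hour or more, yet eventually kill about as well as wild type. For this enzyme, that is only a suspicion.

To settle it, I'll read every minute for at least three hours beside enzyme-free cells, continuing if any curve is still falling. A delayed mutant should show a late drop. I'll report lag and maximal rate separately, and describe flat traces as showing no lysis within that time and dose.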